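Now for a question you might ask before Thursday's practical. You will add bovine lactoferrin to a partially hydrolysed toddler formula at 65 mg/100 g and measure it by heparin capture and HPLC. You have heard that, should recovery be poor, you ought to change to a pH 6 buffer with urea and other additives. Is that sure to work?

For freshly spiked formula like yours, it largely prevents the loss, though I won't promise every milligram. And the loss matters: one pH 8 phosphate extraction, fine for milk, misses about half the spike in some partially hydrolysed formulas.

Different labs get different recoveries, so begin by comparing spiked and unspiked triplicates, extracted twice in warm 200 mM phosphate at pH 8. If you find 90–110% of your addition, carry on. Below that, extract fresh portions in pH 6, 200 mM phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20.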